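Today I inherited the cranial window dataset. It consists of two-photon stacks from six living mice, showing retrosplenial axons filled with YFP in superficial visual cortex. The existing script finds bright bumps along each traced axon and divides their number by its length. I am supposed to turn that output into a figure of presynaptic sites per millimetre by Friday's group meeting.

A fill reports volume, so some bumps will lack synapses and some synapses will lack bumps. Raising the threshold won't fix that. I need bump density × p / s, where p is the synaptic fraction of bumps and s is the fraction of presynaptic sites detected. Values differ between labs, and fixed-tissue calibrations may not transfer to live imaging, so I should measure both by electron microscopy of these axons. For Friday, I'll plot raw varicosity density with a sensitivity range, labelled as assuming p = 0.6–0.95 and s = 0.7–1.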